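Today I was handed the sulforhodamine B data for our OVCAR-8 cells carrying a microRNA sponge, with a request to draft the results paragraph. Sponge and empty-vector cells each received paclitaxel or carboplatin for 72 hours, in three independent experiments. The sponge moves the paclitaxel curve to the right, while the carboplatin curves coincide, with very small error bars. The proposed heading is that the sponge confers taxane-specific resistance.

I can't use that heading yet. Carboplatin acts slowly, so a day-three stain may count doomed cells as survivors and hide even tenfold resistance. Small error bars only show precision, and the paclitaxel shift validates the timing only for paclitaxel. Evidence for such masking is thin, so I'll check our cells with parallel 72-hour and 120-hour exposures, three times, seeding lightly enough that untreated wells keep growing. I'll compare IC50(sponge)/IC50(vector) at each duration. Meanwhile, my draft will say that no carboplatin difference was detected at 72 hours and longer exposures remain untested.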